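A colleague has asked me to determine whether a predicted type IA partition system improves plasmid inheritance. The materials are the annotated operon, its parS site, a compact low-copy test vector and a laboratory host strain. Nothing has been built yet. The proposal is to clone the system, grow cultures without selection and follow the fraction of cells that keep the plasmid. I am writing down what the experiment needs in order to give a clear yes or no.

A spreading ParB on a compact vector is the combination to watch. From parS it can cover kilobases of DNA and may shut down genes for replication or selection. A plain clone could therefore say no when the answer is yes. Terminators offer no protection, and I cannot be sure any spacer is long enough.

My first check is that this host really loses the empty vector rapidly, because otherwise there is nothing to rescue.

Next comes the insert. In order, it needs a lac operator, a cloning site, the full operon including promoter and accessory genes, parS, a cloning site and another lac operator. One symmetric, tight-binding operator per end should do. Origin, replication genes, marker and reporter all stay beyond those boundaries.

The part I must not skip is lacIq on the vector itself. The barrier is the LacI occupying the operators, and the host may make far too little. Without the extra supply, an active system can be lost from most cells within about twenty generations, just like an inactive one.

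My media must be free of lac inducers. Should the operon require IPTG for expression, I will titrate it, starting around 0.02–0.2 mM, because more may weaken the barrier.

For the assay, I need the vector with and without the cassette, each with and without lacIq. I will grow three independent unselected cultures apiece and plate on nonselective agar at generations 0, 20 and 40. Retention equals plasmid-bearing colonies over all colonies. If I score with xylE or lacZ, replica plating must confirm the calls. I will also compare copy numbers by qPCR.

A benefit that depends on lacIq would suggest partition activity previously concealed by spreading. The support for that reading is slim and indirect, and species differ, so I will rerun the controls whenever I change hosts.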